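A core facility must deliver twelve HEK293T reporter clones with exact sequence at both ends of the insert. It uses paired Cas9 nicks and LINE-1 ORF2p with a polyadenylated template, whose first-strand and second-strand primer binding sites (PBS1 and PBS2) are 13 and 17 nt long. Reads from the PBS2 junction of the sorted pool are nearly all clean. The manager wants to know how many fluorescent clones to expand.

A hasty budget would apply PBS2's accuracy to both ends and provide only about half the clones needed.

Question 1. Why can one end not represent the other?

ORF2p binds poly(A) and tolerates mispairing, so first-strand copying apparently often begins on the tail. Fluorescence survives, but a 13 nt PBS1 may give only 50% clean junctions while PBS2 exceeds 95%.

Question 2. How should the number be calculated?

Sequence each junction in independent pools, retaining products tens of bases longer or up to 80 bp shorter. Calculate f1 and f2 as indel-free reads over quality-passing reads. Assuming one insertion per clone and independent errors, expand 12/(f1 × f2) clones, plus a margin. Planning values of 0.5 and 0.95 give 26, whereas 0.95 for both gives 14.

Question 3. What would reduce the workload?

Making both sites about 30 nt can lift f1 toward 0.8 at similar efficiency, requiring about 16 clones. Sites of 50 nt can depress insertion. These values are thinly tested and vary by locus, so remeasure both ends and verify the final clones with long reads.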